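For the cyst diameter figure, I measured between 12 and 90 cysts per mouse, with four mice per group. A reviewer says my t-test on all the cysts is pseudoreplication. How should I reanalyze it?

Calculate the mean cyst diameter for each mouse, then compare groups with Welch's t-test, using n = 4 per group. The reviewer is right, because cysts from one animal aren't independent. If diameters are strongly right-skewed, average their logs within each mouse and report the back-transformed difference as a ratio.

Give each mouse equal weight and keep all your measurements. A mean from 12 cysts is noisier than one from 90, but that usually matters little beside the variation between animals. If the sparsely sampled mice are very noisy, or you need cyst-level covariates, use a mixed model with group as a fixed effect and mouse as a random intercept. Request Kenward-Roger or Satterthwaite degrees of freedom, given only eight animals. Avoid Mann-Whitney here, since four versus four can only reach significance with complete separation.

In the figure, show individual cysts as faint dots with the mouse means on top, and base the error bars on those means. Report the difference and its 95% confidence interval, even if significance disappears.

Your response could read: "We agree and have reanalyzed the data with the mouse as the experimental unit (four per group, 12 to 90 cysts each). The revised figure shows individual cysts and mouse means."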